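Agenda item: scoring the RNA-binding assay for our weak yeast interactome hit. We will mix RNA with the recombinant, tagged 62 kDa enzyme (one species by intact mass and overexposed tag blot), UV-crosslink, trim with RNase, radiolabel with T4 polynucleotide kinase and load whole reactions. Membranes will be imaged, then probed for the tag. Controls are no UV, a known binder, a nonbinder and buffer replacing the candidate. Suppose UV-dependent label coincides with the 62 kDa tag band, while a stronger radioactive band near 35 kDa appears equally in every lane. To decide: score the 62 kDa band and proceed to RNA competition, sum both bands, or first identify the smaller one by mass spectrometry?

An RNA molecule bound to the enzyme becomes covalently attached during irradiation, loses its exposed length to RNase, and survives as a short stub that the kinase can label. The protein carrying it should run at or just above 62 kDa. But nothing is washed away before loading, so the RNase, the kinase and the radioactive ATP all travel to the gel with it. Any reagent that picks up label during that incubation will appear in every lane.

T4 polynucleotide kinase has a subunit mass of about 35 kDa, handles the radioactive phosphate directly, and is added equally to every tube. That makes it the likeliest source of the smaller band, although size alone does not prove it. A fragment of the candidate would matter more, since a trace of a strongly binding fragment could outshine its parent. The intact mass and overexposed blot argue against one in the stock, and the buffer lane excludes even cleavage during the reaction, because the band is just as strong where there is no candidate to cleave. The same lane excludes a contaminant from the protein preparation, while the no-UV lane shows that the signal needs no crosslinking.

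The 62 kDa protein also spends that incubation with ATP, so it could conceivably phosphorylate itself or hold labeled RNA noncovalently. Either should show up without UV, whereas this signal requires it. Incidental crosslinking between concentrated protein and RNA remains a risk for a weak hit, but the nonbinder provides the comparison, and competition is the appropriate next test of how selective the interaction is.

Summing the bands would bury a weak signal under a large constant background, and mass spectrometry would name a reagent component without changing the interpretation. Score the 62 kDa band alone against the existing controls and proceed to RNA competition.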